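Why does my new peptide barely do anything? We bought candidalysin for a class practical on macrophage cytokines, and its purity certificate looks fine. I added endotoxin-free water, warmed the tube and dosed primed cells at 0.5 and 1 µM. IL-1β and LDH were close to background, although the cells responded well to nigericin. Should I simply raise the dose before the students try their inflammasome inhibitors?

Change the solvent before raising the dose. Much of your peptide is probably undissolved, and warming rarely fixes that. Adding more supplies more particles, which can provoke NLRP3-dependent IL-1β and teach your students a misleading mechanism. Add 302 µL of undiluted DMSO per mg of net dry peptide to get 1 mM. Retry your doses and a few lower ones, with 1% DMSO in treated and control wells. Results across labs are inconsistent, so compare both stocks on your cells, and confirm at 200× that microparticles are gone before interpreting any inhibitor.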